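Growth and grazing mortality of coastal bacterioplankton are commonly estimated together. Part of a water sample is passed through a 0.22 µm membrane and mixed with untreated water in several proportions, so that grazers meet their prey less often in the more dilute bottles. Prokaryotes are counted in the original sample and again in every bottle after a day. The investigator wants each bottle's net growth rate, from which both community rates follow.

Each bottle receives cells from two sources, because fresh filtrate commonly holds about a tenth of the original prokaryotes. These cells are smaller than average and richer in groups such as Pelagibacterales. Starting abundance is therefore

N₀ = N × [D + (1 − D) × f],

where N is whole-water abundance, D is the whole-water fraction and f is the fraction passing the membrane. For polyethersulfone, plan on f = 0.12, allowing 0.09-0.15. Passage varies with material and the evidence covers few coastal waters, so measure f for each batch as filtrate count divided by whole-water count, using a threshold that captures dim cells.

A bottle with 20% whole water thus starts near 30% of the original abundance. Using N × D would add about 0.4 per day to its growth over 24 hours. The error increases with dilution, inflating both growth and grazing.

Count every mixture at time zero, calculate ln(Nₜ/N₀)/t, and regress this on D, which still represents grazer abundance. Incubate filtrate alone as well, since its cells can grow.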